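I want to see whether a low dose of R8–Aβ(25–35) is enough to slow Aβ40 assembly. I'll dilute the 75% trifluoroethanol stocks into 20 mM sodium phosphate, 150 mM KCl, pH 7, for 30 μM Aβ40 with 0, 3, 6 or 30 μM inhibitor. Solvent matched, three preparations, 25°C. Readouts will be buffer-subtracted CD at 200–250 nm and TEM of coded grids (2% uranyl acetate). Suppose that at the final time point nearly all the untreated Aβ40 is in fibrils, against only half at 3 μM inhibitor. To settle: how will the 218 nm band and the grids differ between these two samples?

From stock to cuvette, both samples receive the same Aβ40 and trifluoroethanol, so solvent effects are shared. The inhibitor could form β-structure itself, since it contains an amyloid fragment. However, 3 μM of a 19-residue peptide supplies only about 5% as many residues as the Aβ40, and its eight arginines discourage self-assembly. Even complete conversion could not replace the missing half of the fibrils.

Unfibrillised Aβ40 could remain disordered or become β-rich oligomers, which would narrow the CD difference. Erasing it would require nearly all of that material to be as ordered as fibrils, which is unlikely at this concentration.

At measurement, settled fibrils escape the beam, while grids retain fibrils unevenly and lose most monomer on blotting. Gentle resuspension limits settling, but fibril counts remain only qualitative.

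The untreated sample should therefore show the deeper negative band near 218 nm and abundant fibrils. At 3 μM inhibitor, the band should be shallower, with more negative, coil-like signal towards 200 nm. Its growth from time zero should be roughly halved, although its absolute depth will probably exceed half because disordered peptide also contributes there. The treated grids should show fewer fibrils, still readily found, possibly alongside small nonfibrillar particles.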